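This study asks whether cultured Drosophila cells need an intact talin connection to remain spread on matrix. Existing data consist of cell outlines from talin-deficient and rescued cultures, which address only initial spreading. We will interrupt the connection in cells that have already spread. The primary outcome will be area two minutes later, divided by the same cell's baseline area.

We will analyze cells rescued with talin halves joined by AsLOV2-Zdk2, which withstands roughly 10 pN for minutes in darkness. The V416L variant will limit rebinding between 458 nm pulses, begun near 3 mW/cm². PhoCl and PhoCl2c are excluded because tension need not make them release promptly, even under light hundreds of times stronger. Area ratios will be compared with identically illuminated light-insensitive controls. Because performance in fly cells is uncertain, interpretation requires dark rescue and visible separation of the tagged halves, imaged at 514 and 561 nm.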